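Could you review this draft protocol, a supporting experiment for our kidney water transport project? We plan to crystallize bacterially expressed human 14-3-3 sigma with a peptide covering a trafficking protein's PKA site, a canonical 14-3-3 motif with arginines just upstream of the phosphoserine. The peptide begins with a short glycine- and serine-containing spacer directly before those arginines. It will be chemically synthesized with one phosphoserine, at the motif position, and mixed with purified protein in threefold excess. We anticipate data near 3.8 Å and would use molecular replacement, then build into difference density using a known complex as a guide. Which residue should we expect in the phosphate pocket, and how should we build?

Let's start with what 3.8 Å gives us. Molecular replacement should place the helical 14-3-3 fold readily, and we can hope for a tube of difference density in the groove, with a strong peak at the phosphate. We won't read the sequence from side chains, so the register must come from chemistry. Borrowing it from a known complex works if our peptide has just one plausible anchor and binds in the usual way.

Could the spacer serine supply another anchor? If we were phosphorylating with a kinase or coexpressing with PKA, we would have to establish which serines were modified. But synthesis puts the only phosphate at the motif position, and we mix the peptide with purified protein. An unmodified serine cannot compete effectively for the basic pocket formed by Lys49, Arg56, Arg129 and Tyr130. The spacer also lies beyond the upstream arginines, where bound peptides commonly become disordered, so it gives us no reason to expect a shifted register or reversed chain.

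Could something else occupy the pocket? Bacterially expressed protein is unlikely to carry a phosphorylated partner, and a threefold peptide excess at crystallization concentrations should give good occupancy for a canonical motif. Sulfate or phosphate from the mother liquor can sit there, but would give an isolated peak without continuous backbone density on either side. We can see that distinction without model bias by leaving all peptide coordinates out of the search model.

So we should expect the motif phosphoserine in the pocket, with little risk of misassignment, and go ahead as planned. We put its phosphate in the peak, follow the guide's chain direction, and build outward in an extended conformation, using reference restraints and conservative B-factor refinement. We stop where the density stops, probably before the spacer, and leave individual arginine contacts uninterpreted unless the map supports them.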